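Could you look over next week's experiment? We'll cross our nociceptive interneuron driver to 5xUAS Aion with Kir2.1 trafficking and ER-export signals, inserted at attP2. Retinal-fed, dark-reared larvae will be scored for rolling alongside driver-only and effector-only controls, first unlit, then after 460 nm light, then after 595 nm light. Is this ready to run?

A channel with enhanced membrane delivery makes me ask how much of it the cells will make. In excess, such proteins can upset neurons before activation, perhaps through leak or overload. Enhanced Aion at 20xUAS does impair baseline behavior in these interneurons, making their contribution look too small. Tolerance varies, and for KCR1 the validated 20xUAS lines are the right start.

The trouble requires excessive expression, however, and your construct has five UAS copies. That is already the recommended starting level for this protein, and it suffices to inhibit these cells. Your ordinary controls also cover the unlit comparison that any opsin line needs.

Run it as written, opening the channel with about 5 seconds of blue light at 8 mW/cm².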